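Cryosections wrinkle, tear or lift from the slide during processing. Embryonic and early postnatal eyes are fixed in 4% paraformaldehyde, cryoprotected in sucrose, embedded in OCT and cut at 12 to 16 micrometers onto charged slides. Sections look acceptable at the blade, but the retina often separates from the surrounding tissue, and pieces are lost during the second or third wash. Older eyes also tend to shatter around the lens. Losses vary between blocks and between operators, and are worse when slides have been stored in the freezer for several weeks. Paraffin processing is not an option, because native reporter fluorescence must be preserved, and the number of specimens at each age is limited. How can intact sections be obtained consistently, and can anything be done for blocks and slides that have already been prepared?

The likeliest cause of the losses is inadequate drying, made worse by freezer condensation. Retinal separation usually begins earlier, during fixation or cryoprotection, and shattering comes from the hard lens. Inspect a freshly cut section to distinguish them: gaps already present implicate preparation or cutting, while later losses implicate adhesion.

1. Dry sections for 1 to 2 hours at room temperature in the dark, using fresh Superfrost Plus slides, or Plus Gold or gelatin-coated slides if lifting persists. Store them at -80°C in sealed boxes with desiccant.
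2. Wash slides flat with gently pipetted buffer inside a hydrophobic barrier, without shaking. Keep Triton near 0.1%.
3. Fix in 4% PFA for about 30 to 60 minutes for embryonic eyes and 1 to 2 hours for postnatal eyes. Leave small eyes in the head for support. For older eyes, puncture the cornea, then remove the cornea and lens after partial fixation, without squeezing the globe.
4. Step through 10%, 20% and 30% sucrose, leaving the last overnight, to limit osmotic shrinkage. Infiltrate for an hour in equal parts 30% sucrose and OCT, fill the eyecup with OCT and freeze in dry ice-cooled isopentane.
5. Equilibrate blocks for 30 minutes at about -20°C and cut slowly with a fresh blade. Go warmer for shattering and colder for wrinkling. Have all operators follow the same written timings, tested first on nontransgenic littermates.

Existing slides should reach room temperature before their box is opened. Dry them for another hour, refix in 4% PFA for 10 minutes and wash flat, checking fluorescence on one slide first. This improves retention but won't close retinal gaps.

For existing blocks, try -16 to -18°C and 16 to 20 µm, oriented so the blade reaches the lens last. Tape transfer, such as CryoJane or Kawamoto film, is the best fallback for irreplaceable specimens. Thawing and re-embedding is a last resort, because refreezing adds damage.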